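Anyone building an RNA splicing reporter would expect a published neutral insert to be neutral. Yet it can harbour a short regulatory motif that represses a splice site. Candidates that truly repress the site then score as doing nothing.

Fly neurobiologists place similar trust in an inactivated blocker of synaptic release. It can nudge neuronal branching the same way as the active version, perhaps because some activity survives. Each field has placed its zero partway toward the effect it seeks.

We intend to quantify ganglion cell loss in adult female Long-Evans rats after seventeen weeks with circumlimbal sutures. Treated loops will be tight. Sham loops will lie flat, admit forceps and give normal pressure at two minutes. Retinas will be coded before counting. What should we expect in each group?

This zero also comes from a manipulated group, whose own response would shrink the contrast.

- **Trusted control:** The flat loop corresponds to the insert and the inactivated blocker.
- **Hidden activity:** It often produces hypertension by weeks three to five, even in adults, probably by tightening.
- **Misreading:** Both groups lose cells, so pressure looks less harmful. Sparse evidence puts the loss in affected shams near a fifth.

The corrective step is particular to sutures. Make retained shams loose enough to stand visibly clear of the conjunctiva between anchors, and redo any that lie flat after knotting. Record awake pressures weekly at a consistent time. Apply a rule written beforehand, such as 80% or more of readings below 20 mmHg, and budget extra animals for loose shams that fail it.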